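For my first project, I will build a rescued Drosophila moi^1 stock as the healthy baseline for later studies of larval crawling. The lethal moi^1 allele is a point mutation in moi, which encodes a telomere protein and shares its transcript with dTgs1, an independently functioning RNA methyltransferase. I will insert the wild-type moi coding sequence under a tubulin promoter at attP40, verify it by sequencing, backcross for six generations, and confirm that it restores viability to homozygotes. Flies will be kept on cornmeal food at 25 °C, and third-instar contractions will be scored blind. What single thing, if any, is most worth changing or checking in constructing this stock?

I need this stock to crawl normally, which asks more of it than surviving, so I should consider what could remain wrong after a successful rescue.

Six backcrosses leave about 1/64 of the unlinked original background, which is small enough to accept. Sequencing covers construct errors, and constant food, temperature and blind scoring cover the main assay biases. Tubulin-driven expression is not native, but restored viability would show that it supplies enough Moi for telomere protection. The attP40 site can have neuronal effects of its own, especially when homozygous, but these should largely cancel in later comparisons carrying the same insertion.

That leaves the shared transcript. A point mutation in moi also changes the message encoding dTgs1, and could alter its stability, splicing or translation. My construct supplies only Moi. Could backcrossing help? No, because the change affecting dTgs1 would be the very nucleotide I retain in every generation. Could viability exclude the problem? It would exclude a severe loss of an essential function, but animals often survive on a fraction of normal enzyme activity while performing poorly.

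The function at stake matters here. Tgs1 hypermethylates snRNA caps and works alongside SMN in snRNP biogenesis, a pathway to which motor circuits are particularly sensitive. I recall that reduced dTgs1 impairs larval locomotion, though I am unsure how much moi^1 reduces it. Even a 20% fall in contraction rate would be as large as effects I might later study, and I would have defined it as healthy.

The risk most worth checking is therefore a residual dTgs1 deficit in a viable stock. Before adopting it, I will compare its crawling with that of moi^1 homozygotes rescued by a genomic fragment supplying both products, at the same site and copy number. If those larvae crawl better, I will use the whole-locus rescue as my baseline.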